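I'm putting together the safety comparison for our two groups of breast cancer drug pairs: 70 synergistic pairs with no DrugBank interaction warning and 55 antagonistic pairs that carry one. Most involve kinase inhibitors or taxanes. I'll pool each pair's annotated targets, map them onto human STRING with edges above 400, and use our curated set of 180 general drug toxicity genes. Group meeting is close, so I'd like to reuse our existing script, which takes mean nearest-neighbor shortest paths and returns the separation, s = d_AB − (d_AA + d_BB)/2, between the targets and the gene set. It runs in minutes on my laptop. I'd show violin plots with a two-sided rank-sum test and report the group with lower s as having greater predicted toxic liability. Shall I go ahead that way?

The rank-sum test has no trouble with 70 versus 55 or with skewed scores. STRING at 400 is permissive and compresses distances, but both groups share that network, so that alone wouldn't stop me. What matters more is what your script does with each pair.

It receives a pooled target list, perhaps a handful of proteins or perhaps dozens, and 180 toxicity genes. Since d_BB never changes, it drops out of the comparison. In the standard d_AB, every protein in each set looks for its nearest member of the other, so most terms come from toxicity genes looking for a target. Adding targets can only shorten those paths or leave them alone, and one well-connected kinase can shorten many at once. Meanwhile, d_AA will be near one for a cluster of tubulins or related kinases and larger for scattered targets. Because it is subtracted, scattered targets lower s without being any closer to toxicity genes.

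So target number, connectivity and clustering can all move s, and these vary widely among kinase inhibitors and taxanes. I can't tell whether your groups differ in them, or which way the net effect would run, but the violins risk showing drug composition. The DrugBank labels can't validate the direction either, since warnings often reflect metabolism, their absence doesn't establish safety, and here they coincide completely with antagonism. Pairs sharing a drug also share targets, which could make your p-value too optimistic.

I'm confident that raw s can't support the toxicity claim, so I'd modify the script first. For each pair, take the mean distance from each target to its nearest toxicity gene and convert it to a z-score against, say, 1,000 random target sets matched for size and degree. Compute every protein's distance to the toxicity set once, and the rest is quick lookups on your laptop. Plot and compare those z-scores, check that the difference survives dropping each frequently used drug in turn, and report the lower group as closer to toxicity genes in the network.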